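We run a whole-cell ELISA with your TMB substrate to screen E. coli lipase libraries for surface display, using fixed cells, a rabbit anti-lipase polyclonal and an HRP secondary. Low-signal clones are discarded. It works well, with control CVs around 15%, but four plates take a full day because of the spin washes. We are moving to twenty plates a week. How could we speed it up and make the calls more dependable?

I would move to 96-well filter plates with a vacuum manifold, which cuts each wash to about a minute and eliminates variable pellet loss. Use 0.22 µm low protein binding membranes, block with 1 to 2% BSA, and start near 10 million cells per well, since overloading causes clogging. Wash three or four times with 200 µl under gentle vacuum, then collect the developed TMB into a clear plate containing stop solution for reading at 450 nm.

For more dependable calls:

- Normalize to the OD600 of the cells loaded, so poor growers aren't mistaken for poor displayers.
- Include four parent and four empty vector wells per plate, and score against those.
- Add a periplasmic lipase control, because fixation and toxic constructs can expose internal antigen.
- Keep TMB timing constant and readings within the linear range.
- Retest borderline clones from fresh cultures, since at a 15% CV, a single reading can be 30% off by chance.

If filters clog or cost too much, immobilize the cells on poly-L-lysine plates and wash gently, checking retention with crystal violet. Either way, compare one plate against your spin method before switching.

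Keep glycerol stocks until calls are confirmed, because a substitution can hide a displayed, functional protein's epitopes even from a polyclonal. How often is unknown, so check a few dozen rejects with a whole-cell activity assay such as p-nitrophenyl butyrate. That shows whether your cutoff is discarding useful enzymes. Blot active rejects after treating unfixed cells with proteinase K, which should remove displayed lipase but spare the periplasmic control. If you are losing displayers, add a FLAG tag away from the mutated region and screen on that.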